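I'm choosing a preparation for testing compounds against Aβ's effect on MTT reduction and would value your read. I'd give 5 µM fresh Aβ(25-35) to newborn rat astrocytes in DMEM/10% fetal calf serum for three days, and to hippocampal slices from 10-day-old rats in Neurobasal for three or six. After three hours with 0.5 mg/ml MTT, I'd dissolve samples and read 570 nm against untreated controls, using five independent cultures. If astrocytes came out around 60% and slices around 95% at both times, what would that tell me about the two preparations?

It would tell you that the astrocytes respond strongly under these conditions and the slices barely do, so I'd test compounds on the astrocytes. A 40-point drop leaves room to measure partial rescue, whereas five points leaves almost none, even after doubling the exposure.

Could the different media explain it? Serum proteins tend to bind Aβ and blunt its effects, yet your responsive cultures are the ones in serum. Neurobasal is also routinely used for dissociated neurons that respond to Aβ, so it is an unlikely mask. You wouldn't know whether peptide access or cell state keeps the slices near control, but either way the astrocytes give you the usable assay.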